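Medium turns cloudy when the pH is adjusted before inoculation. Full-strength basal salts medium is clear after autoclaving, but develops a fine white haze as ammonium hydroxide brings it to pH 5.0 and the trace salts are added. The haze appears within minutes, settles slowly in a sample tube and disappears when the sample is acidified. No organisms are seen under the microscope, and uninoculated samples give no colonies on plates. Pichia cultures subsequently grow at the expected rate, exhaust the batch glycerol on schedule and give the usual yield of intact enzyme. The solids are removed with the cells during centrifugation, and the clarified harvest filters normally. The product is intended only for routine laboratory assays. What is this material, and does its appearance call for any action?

The haze is a mineral precipitate, mainly magnesium and calcium phosphates, probably with some magnesium ammonium phosphate and trace metal phosphates. These become less soluble as the pH rises and redissolve in acid. It is normal in full-strength basal salts medium at about pH 5 and above.

No action is needed, since growth, enzyme yield and clarification are all satisfactory. Continue adding the trace salts after cooling, and add the ammonia slowly with good stirring to avoid overshooting. Do not filter out the haze before inoculation, because that removes nutrients that can redissolve as the culture grows.

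The solids can inflate early optical density and dry weight readings. If those matter, dilute or wash the samples in dilute acid, such as 0.1 M HCl, before measuring.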